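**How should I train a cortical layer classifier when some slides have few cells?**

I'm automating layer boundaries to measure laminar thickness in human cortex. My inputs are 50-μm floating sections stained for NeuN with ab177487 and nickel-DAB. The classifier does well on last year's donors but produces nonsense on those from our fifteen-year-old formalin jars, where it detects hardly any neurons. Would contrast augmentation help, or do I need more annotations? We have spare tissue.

**Best answer:** Restain before retraining. Augmentation can't recover neurons that never took up label, and ab177487 can leave cortex almost blank after five or more years in formalin.

Run cresyl violet on an adjacent section to establish that neurons are there. Then try mouse monoclonal ab104224, which can reveal all layers after two decades of fixation. Both products are monoclonals, so that label tells you nothing about which will work.

Retrieve in 10 mM citrate with 0.05% Tween 20, pH 6.0, for 20 minutes in a boiling bath, and cool on ice. After quenching, permeabilizing and blocking, use the primary at 1:5,000 for 18 hours at room temperature. Remember to change your secondary to biotinylated anti-mouse, at 1:200. Follow with avidin-biotin complex and one fixed nickel-DAB time, around ten minutes.

Results aren't consistent across labs, so test your oldest and newest donors before redoing everyone. Afterward, plot boundary errors against fixation years. Don't normalize to another stain, because NeuN, Nissl and Iba1 tend to get paler while GFAP can get darker.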